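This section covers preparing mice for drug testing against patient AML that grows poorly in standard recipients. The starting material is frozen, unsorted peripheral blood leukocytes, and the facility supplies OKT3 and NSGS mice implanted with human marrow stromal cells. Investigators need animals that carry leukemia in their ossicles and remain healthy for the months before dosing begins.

1. Allow ossicles 4–8 weeks to form, so that incoming cells find an established niche.
2. Incubate cells with 1 µg OKT3 per million for 15–30 minutes to target T cells. Do not wash.
3. Inject 0.4–1.0 million cells intravenously. This choice matters most. Injecting the ossicle or bone looks more efficient, but T cells can escape OKT3 there and cause graft-versus-host disease before there is leukemia to treat. Intravenous cells populate ossicles about as well, without irradiation. Local delivery requires T-cell depletion or blast purification first.
4. Monitor weight regularly and stain blood monthly, because human CD45 alone cannot distinguish leukemia from T cells. At least 1% human cells bearing CD33, CD34 or CD14 indicates engraftment. At least 1% bearing CD3 requires closer welfare checks.
5. Examine ossicles before declaring failure, since weak grafts often leave blood negative. Confirm patient mutations in sorted blasts.
6. Verify T-cell control in a small group given a poorly engrafting sample, because strong samples can conceal failure. The supporting evidence is limited, and results elsewhere are mixed.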